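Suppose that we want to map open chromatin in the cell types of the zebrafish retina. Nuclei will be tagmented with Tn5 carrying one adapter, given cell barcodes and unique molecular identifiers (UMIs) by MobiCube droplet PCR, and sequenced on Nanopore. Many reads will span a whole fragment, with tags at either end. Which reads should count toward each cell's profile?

A hasty analysis would reject reads with identical end UMIs as artifacts and could badly undercount fragments. In human GM12878 libraries made this way, about four in five dual-barcode reads match, and rejecting them sacrifices about half the usable reads. The retinal proportion may differ, so start by retaining them and check about 100,000 reads before clipping filters. Look for diverse UMIs that match far more often than UMIs shuffled within cells. With that confirmed, count matching reads whose inserts align once, alongside different-UMI and single-barcode reads, and deduplicate by cell barcode and mapping coordinates.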